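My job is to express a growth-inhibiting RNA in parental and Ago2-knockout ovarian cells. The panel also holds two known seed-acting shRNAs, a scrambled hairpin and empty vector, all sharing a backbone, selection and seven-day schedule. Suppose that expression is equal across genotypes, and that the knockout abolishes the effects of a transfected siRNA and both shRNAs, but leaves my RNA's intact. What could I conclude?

Slower growth of the knockout needn't trouble me, since each genotype has its own negative controls.

The harder issue is that I'd be dismissing a process after deleting just one of its components. That goes wrong when a backup keeps the output going. Ago2 loss can disable a transfected siRNA while expressed shRNAs carry on, probably using other Argonautes. Findings vary between labs, so it needs checking in the cells concerned.

But a backup serving expressed RNAs should keep my two shRNAs working, and in this scenario both stop. They share my RNA's delivery and timing, which is just the condition under which the knockout is informative.

I can therefore take the usual reading without further deletions. I'd plot each construct against its negative control within each genotype, and report evidence against seed-based RNAi as the cause of growth inhibition in these cells.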